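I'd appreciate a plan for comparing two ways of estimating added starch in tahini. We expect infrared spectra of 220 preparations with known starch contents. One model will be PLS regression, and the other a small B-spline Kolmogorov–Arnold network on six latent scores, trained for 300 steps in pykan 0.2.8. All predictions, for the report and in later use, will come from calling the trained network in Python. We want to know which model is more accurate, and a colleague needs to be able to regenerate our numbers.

Ordinary seeding and a normal held-out comparison will do this job.

The time to worry about a fixed seed in pykan is when a spline network is converted to a symbolic equation. On tahini spectra, that step can turn identical reruns into excellent or useless formulas, even though the network's own R² reproduces to about six decimals. Your predictions come straight from the network, trained for a fixed number of steps, so you are using the part that reproduces. You have no need for batches of same-seed repeats, and there is no equation to compare with the network.

1. Divide the preparations into calibration, validation and test sets, and save the assignments. Keep replicate scans of a preparation together, so that neither model is tested on material it has already seen.
2. Fit the spectral preprocessing and the latent-score projection on calibration data alone. Apply them unchanged to the other sets.
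3. Set the Python, NumPy and PyTorch seeds before building the network, and pass your seed to pykan as well.
4. Train for the planned 300 steps. Settle any choices of width or grid on the validation set, and choose the number of PLS components on the same samples so that the contest is fair.
5. Train at several different seeds, as you would for any neural network, to see how much the starting weights matter. Decide which network you will use before looking at test results.
6. Predict the test set with both models. Report R² and root mean square error, and bootstrap the test preparations to put an interval on the difference in error.
7. Give your colleague the data, split, script, seed, software versions and saved weights.

If the network's error is clearly lower, by an amount that matters for your starch limit, put the saved network into use. Otherwise, keep PLS as the simpler model.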